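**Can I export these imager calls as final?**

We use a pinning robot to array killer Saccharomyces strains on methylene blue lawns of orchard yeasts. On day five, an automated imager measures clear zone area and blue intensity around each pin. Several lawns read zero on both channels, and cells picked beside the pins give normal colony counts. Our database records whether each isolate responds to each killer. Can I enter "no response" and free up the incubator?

**Best answer**

Keep the plates. Both channels and your counts measure inhibition or death, so all three can miss living cells that change shape. This response can appear late as a raised white halo, which software may treat as dense lawn.

1. Repin each producer beside its toxin-cured derivative, confirmed to have lost both its satellite RNA and its killing activity. Chromosomal toxin genes cannot be cured, so those producers need another matched toxin-free control.
2. Keep imaging until a known halo-forming pair shows its ring. Without one, every two days for two weeks is an untested starting schedule. Inspect the plates yourself too.
3. Suspend lawn cells in buffered saline from beside each producer, beside its control and far away, even if no ring appears.
4. Using a counting chamber and a fixed shape criterion, divide elongated cells by normal cells. Compare about ten independent replicates.

Attribute a halo to the toxin only if the control lacks it. Evidence for this response is narrow, so your isolates may well be negative. For now, enter "no killing detected; morphology not assessed."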